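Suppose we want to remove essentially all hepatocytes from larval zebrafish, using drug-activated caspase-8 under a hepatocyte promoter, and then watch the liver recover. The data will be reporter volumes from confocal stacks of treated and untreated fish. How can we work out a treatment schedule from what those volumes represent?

Measured volume has three components: V = survivors + debris + regrowth. Debris inflates V at washout, and regrowth inflates it much later, so survivors are best measured just after clearance. Normal livers also grow, which makes the remnant fraction R = V(treated) / V(age-matched controls).

R can also depend on age at treatment. In zebrafish acinar cells with ela3l-driven caspase-8, it is about 0.05 after dosing at 5–7 days post fertilization and virtually zero after dosing at 7–9 days. Immature cells in the rapidly dividing younger tissue probably escape by turning on the transgene after washout. Dosing as soon as a reporter glows therefore need not empty an organ.

A benefit from waiting is not established for liver, so age becomes the variable to test. Split one clutch into early treatment, late treatment and vehicle controls, holding dose and duration constant. Calculate R two to four days after each washout, excluding debris. Adopt the earliest window that clears enough tissue. If neither does, test a later start alongside a higher dose or longer exposure.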